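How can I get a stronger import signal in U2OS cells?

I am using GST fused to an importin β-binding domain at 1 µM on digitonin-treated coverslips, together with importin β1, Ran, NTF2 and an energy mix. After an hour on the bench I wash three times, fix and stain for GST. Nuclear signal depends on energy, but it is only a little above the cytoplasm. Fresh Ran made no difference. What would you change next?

Most people keep this buffer detergent-free to protect the envelope, but that lets GST cargo stick to residual cytoplasm, hiding good import. Put 0.01% Triton X-100 in the reaction itself. That is below its critical micelle concentration, and nuclei can keep importing. Don't swap in 0.1% BSA for fear of leaks, since even 1% seems slightly less effective. The evidence is slim, so image Triton beside 1% BSA and your current mix. After the hour, stain spare coverslips for PARP with no additional detergent. Expect blank nuclei at 0.01% and stained ones at 0.25%.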